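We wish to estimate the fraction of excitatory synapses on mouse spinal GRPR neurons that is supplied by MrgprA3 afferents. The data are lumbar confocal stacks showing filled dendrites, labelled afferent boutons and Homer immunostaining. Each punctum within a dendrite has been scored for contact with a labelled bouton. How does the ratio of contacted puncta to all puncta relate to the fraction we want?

The postsynaptic cells are GRPR neurons, where many synapses show little detectable Homer despite well-stained neighbours and normal Homer1 mRNA. Detection must therefore enter the calculation.

Let A synapses come from the afferent and B from elsewhere, with detection probabilities p and q. We want A/(A + B), but observe pA/(pA + qB). The total is too small whenever either probability is below one. The fraction is too high if p exceeds q, and too low if q exceeds p. Homer images alone supply neither probability, so further counting cannot correct it.

We therefore need a label independent of Homer. Co-inject Cre-dependent PSD95-tagRFP and GFP viruses. With the afferent channel hidden, sample N tagged puncta across doubly labelled dendrites, then reveal it and count the n apposed puncta. The estimate is n/N. If sampling covered only the afferent's band, multiply by the share of all puncta lying there.

Complete detection remains unproven, and overexpression could change A and B. Verify glutamatergic apposition and compare spine density with fill-only controls.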